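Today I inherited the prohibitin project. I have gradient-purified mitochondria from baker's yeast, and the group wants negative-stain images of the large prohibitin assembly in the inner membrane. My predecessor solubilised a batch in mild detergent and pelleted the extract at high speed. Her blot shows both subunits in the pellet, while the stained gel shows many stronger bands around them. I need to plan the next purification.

A membrane complex outnumbered in its own pellet reminds me of bacterial envelope preparations. There, peptidoglycan that survives treatment of intact cells seems to link OmpA-like proteins into large particles. The remedy is to lyse first, warm the resuspended pellet with lysozyme and EDTA, and spin it down again.

But my material is yeast mitochondria. Despite their bacterial ancestry, they contain no peptidoglycan, so lysozyme would have nothing to cut. I would only be adding another protein and giving proteases time at 37 °C. The extra bands more plausibly come from respiratory complexes, ATP synthase and ribosomes, which are large enough to sediment by themselves.

I will therefore do a conventional purification. I will solubilise on ice with her detergent and protease inhibitors, clear the insoluble material, and separate the extract on a sucrose gradient containing detergent. After locating both subunits by blotting, I will remove the sucrose and stain grids. Mass spectrometry will tell me what else shares the peak, and a prohibitin deletion strain will show whether the particles I pick are the right ones.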